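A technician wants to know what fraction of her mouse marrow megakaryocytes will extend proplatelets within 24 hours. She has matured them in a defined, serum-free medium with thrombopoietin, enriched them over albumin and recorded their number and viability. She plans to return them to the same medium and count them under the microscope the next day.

Proplatelets arise almost entirely in G1, so their frequency roughly equals the fraction of cells in G1 multiplied by those cells' chance of extending. Withdrawing serum apparently raises the first factor. It follows that serum-matured mouse cells should enter serum-free medium immediately after enrichment, where even marrow cells need no hirudin. Laboratories report mixed results, so check that gain in split cultures.

Her medium, however, contains no serum to withdraw. She should replate as planned and calculate 100 × proplatelet-bearing megakaryocytes / all megakaryocytes.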